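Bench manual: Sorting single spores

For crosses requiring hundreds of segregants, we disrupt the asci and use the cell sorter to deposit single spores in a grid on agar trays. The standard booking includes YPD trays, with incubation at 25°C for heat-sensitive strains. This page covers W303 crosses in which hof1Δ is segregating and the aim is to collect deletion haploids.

1. Request fully supplemented, nonselective synthetic glucose trays and sort directly onto them. However they are deposited, W303 hof1Δ spores die on YPD at 25°C, whereas most survive on synthetic agar.
2. Incubate at 25°C or a little lower, because both medium and temperature must be suitable.
3. Keep every later transfer on synthetic medium at that temperature, as rich medium remains harmful after germination.
4. Genotype colonies of all sizes and divide mutants by wild types. A value near one indicates that you have avoided selectively losing the deletion.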